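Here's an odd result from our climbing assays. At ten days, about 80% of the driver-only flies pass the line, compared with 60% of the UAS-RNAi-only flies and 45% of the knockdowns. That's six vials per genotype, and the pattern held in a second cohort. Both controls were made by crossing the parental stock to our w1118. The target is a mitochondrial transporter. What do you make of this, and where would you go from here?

The UAS-RNAi line seems to have a climbing defect of its own, most likely from genetic background or leaky hairpin expression. The knockdown may add to it, but the relevant comparison is 45% against 60%, and that needs testing with vials as the replicates and cohort as a block.

Background is my first bet. One cross to w1118 leaves half the genome from the parental stock, so your controls are still unmatched. Leak comes next, since UAS hairpins can be expressed without GAL4, and climbing is sensitive to mitochondrial function. The third possibility is the insertion itself. If this is a VDRC KK line, check for the extra insertion at 40D, which can also cause GAL4-dependent phenotypes through tiptop. For a TRiP line, attP40 can have effects of its own.

The quickest way to separate these is to cross the library's matched control, ideally an irrelevant hairpin at the same site, to both w1118 and your driver, and test those progeny beside your three genotypes. If the matched control also climbs at about 60% without GAL4, background or landing site is the likely explanation. Alongside, measure the transcript by qPCR, using heads for a neuronal driver or thoraces for muscle. Reduced transcript in UAS-only flies relative to the matched control supports leak, although normal levels won't exclude it in a few cells.

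For background, use the matched control as your baseline or backcross both stocks to your w1118 for five or six generations. For leak or an insertion effect, change to another line, since GAL80 won't suppress GAL4-independent expression. Either way, I'd order a second, non-overlapping hairpin now. Reproducing the defect with it, or rescuing with an RNAi-resistant cDNA, would be the convincing result, and tissue-specific CRISPR is the fallback.

Next time, score blind, using one sex at a fixed time of day and at least 24 hours after CO2. Test at about 3, 10 and 20 days, because a widening gap would support a progressive defect.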